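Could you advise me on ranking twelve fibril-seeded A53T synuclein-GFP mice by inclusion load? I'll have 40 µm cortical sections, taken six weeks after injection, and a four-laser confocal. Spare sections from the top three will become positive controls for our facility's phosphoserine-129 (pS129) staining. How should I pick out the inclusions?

An antibody is the obvious choice, and that makes me pause, since damaged material can lose the label by which we recognise it. Isolated neutrophils, for example, release the enzyme that some blood analysers use to identify them, and get undercounted. In your mice, a few inclusions lack pS129, often in cells with shrunken, pyknotic nuclei. A study of death would therefore need to find inclusions by GFP shape first.

Your sections may well contain such inclusions, but they can't change which animals make the best controls. An inclusion without pS129 contributes nothing to a slide meant to show that pS129 staining works.

So stain in the usual way, count positive inclusions per unit area at matched cortical levels, and keep the three mice with the most.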